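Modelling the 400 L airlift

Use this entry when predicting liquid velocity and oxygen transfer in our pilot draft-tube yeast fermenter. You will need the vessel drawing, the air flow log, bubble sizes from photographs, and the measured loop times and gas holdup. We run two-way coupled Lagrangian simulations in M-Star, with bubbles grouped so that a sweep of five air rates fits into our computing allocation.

A simulated parcel of N bubbles transmits only the fraction N^(n−1) of their combined force to the liquid, where n is the third-law coupling exponent.

1. Set n = 1 before anything else. M-Star's default has been 0.5, at which parcels of 50 roughly halve circulation despite correct air flow and bubble size.
2. Pick the smallest N you can afford, trying 50 or fewer. Larger parcels save progressively less time and bias kLa more.
3. Repeat one air rate with N = 1, and compare mean velocity, holdup and kLa individually. Sluggish liquid keeps gas in the vessel longer, so kLa alone can look right when the flow is wrong.
4. Confirm that the surface is stable and local gas fractions stay below one. Concentrated parcel forces can destabilise a run, particularly at production scale.
5. If you must lower n, run several parcel sizes and fit mean velocity as U = U₁N^β. This gives U₁ as a rough estimate for individual bubbles.
6. Test N and n together against the loop times and holdup, because even individual tracking can miss swarm effects.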